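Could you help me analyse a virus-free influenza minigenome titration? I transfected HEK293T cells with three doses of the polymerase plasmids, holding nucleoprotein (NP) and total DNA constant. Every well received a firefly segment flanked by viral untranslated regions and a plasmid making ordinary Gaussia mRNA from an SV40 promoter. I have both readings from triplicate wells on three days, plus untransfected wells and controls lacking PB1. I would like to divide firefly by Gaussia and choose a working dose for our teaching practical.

Your planned normalisation is appropriate. Ratios become misleading when both reporters are viral-style segments competing for polymerase and NP. In that design, extra polymerase alone can improve the apparent balance while lowering output, and you need single-reporter wells to interpret it. Your Gaussia is transcribed by the cell from an SV40 promoter. It is not a competing template, so you can use it as an ordinary transfection control.

1. Subtract the mean reading of untransfected wells from each channel, and confirm that the readings lie within the luminometer's linear range.
2. Look over the Gaussia values as you would for any internal control. They should be well above background and show no substantial trend with dose. If they do show a trend, check cell health and general effects on expression before using them as a denominator.
3. Divide firefly by Gaussia for each well. Calculate the same ratio for the controls lacking PB1, which show how much signal appears without a functional polymerase.
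4. Average the triplicates for each dose within each day. Divide each average by that day's average at the lowest dose to obtain relative activity.
5. Plot the three daily values at each dose, with their mean and spread. The days are your independent replicates, and the wells within a day are technical replicates.
6. Choose the lowest dose that consistently gives a signal comfortably above the controls lacking PB1. Repeat any transfection with a failed Gaussia signal or unexplained disagreement among replicates.

Read the resulting curve directly as reporter activity at your fixed NP dose. It need not rise throughout, but with a steady control, a fall in firefly will appear as a fall in the ratio. You have only one viral template, so there is no competition index to calculate and no need for additional single-reporter transfections.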